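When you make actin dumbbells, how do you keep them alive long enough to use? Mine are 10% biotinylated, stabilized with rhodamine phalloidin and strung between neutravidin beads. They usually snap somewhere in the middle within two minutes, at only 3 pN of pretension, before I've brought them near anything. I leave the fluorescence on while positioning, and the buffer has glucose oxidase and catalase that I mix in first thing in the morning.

My best bet is photodamage, helped along by tired scavenger. Healthy phalloidin actin easily holds 3 pN, and breaks in the middle point away from the bead links.

Glucose oxidase acidifies buffer exposed to air, so add it just before each chamber. Use degassed buffer with 0.1 mg/mL oxidase, 0.02 mg/mL catalase, 3 mg/mL glucose and 10 to 20 mM DTT. Seal the chamber and replace it hourly. Dim the excitation, shutter it once both beads attach, and position in brightfield.

To check, tension five dumbbells with the shutter closed and watch the force signal. If they last ten minutes, light was responsible. If they still snap in fresh buffer, polymerize new actin with equimolar phalloidin, pipette with cut tips, and add 1 µM unlabeled phalloidin to the assay.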